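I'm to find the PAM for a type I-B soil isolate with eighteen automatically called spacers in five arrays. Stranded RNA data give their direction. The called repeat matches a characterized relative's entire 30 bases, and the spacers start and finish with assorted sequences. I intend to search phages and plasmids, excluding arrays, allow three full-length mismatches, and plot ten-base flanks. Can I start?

Reversed arrays would be most people's fear, but the RNA data settle direction.

What catches my eye is that the boundaries rest on few copies. In that setting a finder can stop short, probably misled by divergent end repeats, and hand the missing bases to every spacer. Good targets then fail the filter, and the flanks can slide past the PAM.

That would leave two marks, an undersized repeat and a common block at one end of the spacers. My repeat is complete by an independent standard, and both spacer ends vary. There is nothing to give back, and trimming would remove real spacer. I'll keep the boundaries as called and run the search today.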